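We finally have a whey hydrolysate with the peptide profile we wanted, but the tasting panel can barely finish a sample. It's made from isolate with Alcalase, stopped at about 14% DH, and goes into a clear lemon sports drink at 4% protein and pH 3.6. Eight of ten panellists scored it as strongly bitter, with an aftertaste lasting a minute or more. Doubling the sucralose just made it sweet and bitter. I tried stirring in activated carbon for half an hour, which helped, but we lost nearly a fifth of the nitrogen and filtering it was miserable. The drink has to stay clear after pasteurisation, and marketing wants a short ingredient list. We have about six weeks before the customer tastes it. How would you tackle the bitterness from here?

I'd add a short exopeptidase step after the Alcalase. Trimming hydrophobic residues from peptide ends reduces bitterness with little nitrogen loss, and the enzyme may qualify as a processing aid, subject to local labelling rules.

1. In the first two weeks, screen Flavourzyme or a food-grade debittering aminopeptidase at 0.5, 1 and 2% of protein, pH 7 and 50 °C. Sample at 30, 60 and 120 minutes, then inactivate at 90 °C for 10 minutes. Choose the mildest treatment that works, since overdoing it tastes brothy and shifts your peptide profile. Recheck that profile and any activity you claim.

2. In parallel, try a food-grade hydrophobic adsorbent resin in a column. This is the fallback if further cleavage is unacceptable. It avoids the carbon filtration, but still removes some peptides, so measure recovery.

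3. In weeks three and four, tune the drink. Return to the original sucralose level, try 0.5 to 1 g/L salt as part of the electrolytes, and request natural masking flavours. Grapefruit with the lemon makes residual bitterness seem intentional.

4. Keep the last fortnight for a pilot batch and storage checks.

Taste every candidate blind in the pasteurised drink, scoring aftertaste at 60 seconds. For clarity, acidify to pH 3.6, chill overnight and filter before pasteurising. If bitterness persists, replace a quarter to half of the hydrolysate with clear, acid-stable whey isolate, provided your claims allow it.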